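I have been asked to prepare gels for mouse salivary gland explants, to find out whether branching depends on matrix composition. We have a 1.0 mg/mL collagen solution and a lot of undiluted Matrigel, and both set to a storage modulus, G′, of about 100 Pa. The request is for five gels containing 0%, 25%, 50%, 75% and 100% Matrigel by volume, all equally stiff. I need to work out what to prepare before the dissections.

I cannot carry that 100 Pa over to the mixtures, because each stock dilutes the other. My collagen will drop to 0.75, 0.50 and 0.25 mg/mL, and halving collagen cuts G′ roughly four- to eightfold. Matrigel may also disrupt fibril connections while being too dilute to compensate. I therefore expect stiffness to hold near 25% and fall below both pure gels at 50–75%. The evidence for that shape is narrow, so I must check our materials.

I will set three samples of each gel on the rheometer for 30 minutes at 37 °C, using one Matrigel lot, and read G′ at 1 Hz and 1% strain. Confocal reflection images, alongside collagen diluted equally with buffer, will show whether fibrils are shorter or less branched than dilution explains.

Wherever the gel softens, I cannot attribute explant branching to composition alone, since ligands, stiffness and connectivity have changed together. I would then use a stronger collagen stock to fix the final concentration and measure again, because those gels might stiffen.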